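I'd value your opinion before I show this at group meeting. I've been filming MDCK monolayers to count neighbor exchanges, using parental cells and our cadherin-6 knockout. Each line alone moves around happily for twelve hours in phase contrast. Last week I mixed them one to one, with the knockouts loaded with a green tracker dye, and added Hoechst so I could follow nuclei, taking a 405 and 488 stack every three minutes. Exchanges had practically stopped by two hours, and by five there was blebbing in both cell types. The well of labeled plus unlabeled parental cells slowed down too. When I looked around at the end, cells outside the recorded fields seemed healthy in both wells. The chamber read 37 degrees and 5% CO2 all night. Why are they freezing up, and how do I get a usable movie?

This is almost certainly phototoxicity, most likely from exciting Hoechst at 405 nm every three minutes. Healthy cells outside the recorded fields had the same dyes and chamber, and the parental mix slowed too, so the arrest tells you nothing about cadherin-6 yet.

I'd drop Hoechst, take phase contrast every three minutes, and add a single 488 plane every 15 to 30 minutes. Exchanges are scored from cell boundaries, and green only has to tell you the genotype. Use low power, 2 by 2 binning and exposures around 50 to 100 milliseconds, accepting a noisy image.

The 488 stacks may also contribute by exciting the tracker. One overnight pilot will separate the causes: in wells with and without Hoechst, compare well-spaced fields given phase only, the gentle settings, and your original settings. Accept settings whose cell speed and exchange rate match phase alone for twelve hours, since slowing comes well before blebbing.

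If you need nuclei, use H2B-mCherry or a low dose of SiR-DNA, around 100 to 250 nM, tested the same way. If even sparse green imaging slows them, take it only in the first and last frames and track identities through phase.

For the real comparison, match density, since MDCK cells slow as they crowd, and swap which line carries the dye.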